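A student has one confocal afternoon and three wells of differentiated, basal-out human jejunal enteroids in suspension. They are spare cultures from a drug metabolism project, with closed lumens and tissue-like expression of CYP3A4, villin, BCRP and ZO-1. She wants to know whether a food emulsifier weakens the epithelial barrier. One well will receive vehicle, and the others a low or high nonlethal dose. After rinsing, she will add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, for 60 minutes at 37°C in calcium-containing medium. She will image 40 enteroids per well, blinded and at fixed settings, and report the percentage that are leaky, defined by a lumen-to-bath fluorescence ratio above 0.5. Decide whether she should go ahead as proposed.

Her readout assumes that dye can reach a closed lumen only by passing between cells, so I want to see what else could brighten one. Calcium depletion would open junctions, but her medium contains calcium. Emulsifier micelles could carry dye, but she rinses first. The doses are nonlethal, and confocal sectioning should keep most bath fluorescence out of the lumen measurement.

That leaves the dye itself. Lucifer yellow is a small organic anion, and I know that organic anion transport systems move it in some cells. These enteroids are differentiated enough to express BCRP at tissue levels, so they plausibly have other drug transporters too. In basal-out cultures, the uptake carriers face the bath and the apical efflux pumps empty into a tiny sealed space. An hour at 37°C could therefore load the lumen through perfectly healthy cells, though labs' results on this are mixed.

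Against that, the dye behaves well in many monolayers, and BCRP expression does not prove that it is transported here. But monolayer assays usually run from apical to basal, where efflux helps keep the background low. She is running the opposite way, where efflux adds signal. I cannot say that it will reach a ratio of 0.5, but I think the risk is real.

Would the vehicle well rescue her? It would reveal bright lumens, but leave her with no usable comparison and no spare cultures. Some emulsifiers also inhibit efflux pumps, so any effect surviving the rinse could reduce pumping while increasing leakage. Blinding and counting 40 enteroids cannot separate those effects.

A 4 kDa fluorescent dextran is too large for these carriers and needs the same microscope time. It may miss the subtlest junction changes, but a bright lumen becomes much easier to interpret. Dark lumens would be informative only if she knows that opened junctions let it in.

I would have her go ahead with 4 kDa FITC-dextran in place of Lucifer yellow, then add excess EGTA to the already imaged vehicle well to confirm that opened enteroids cross her threshold.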